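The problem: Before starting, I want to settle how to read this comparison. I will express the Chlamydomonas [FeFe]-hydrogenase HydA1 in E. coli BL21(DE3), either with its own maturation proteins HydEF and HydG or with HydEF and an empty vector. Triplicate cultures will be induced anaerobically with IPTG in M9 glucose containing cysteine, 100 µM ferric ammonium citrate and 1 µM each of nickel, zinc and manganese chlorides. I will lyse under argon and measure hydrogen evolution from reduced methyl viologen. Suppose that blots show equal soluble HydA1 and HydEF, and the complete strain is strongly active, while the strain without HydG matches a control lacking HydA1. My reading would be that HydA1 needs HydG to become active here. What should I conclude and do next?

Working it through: Could the strain without HydG be inactive for some reason other than needing HydG? Lost or insoluble protein would do it, but the blots show equal soluble HydA1 and HydEF. Oxygen damage or a failed viologen assay would also do it, yet the complete strain is strongly active under identical handling, and an accident confined to all three cultures of one strain is implausible.

Perhaps the hydrogen comes from the host. Nickel could support the native nickel-iron hydrogenases, but I know BL21(DE3) to be largely deficient in that activity, and my control lacking HydA1 measures the background anyway. That does not explain the contrast.

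What about the medium? Nickel, zinc or manganese might occupy sites meant for iron, but each is a hundredfold less abundant than the iron, and the complete strain matures its enzyme in the same mixture. That also rules out a general shortage of iron or cysteine. Some other medium or host might allow a bypass of HydG, but my claim is only about these conditions. Poor assembly of the ordinary iron-sulfur cluster seems equally unlikely to be specific to the empty-vector strain, since removing HydG should, if anything, reduce competition for clusters.

Does the reading fit the chemistry? From established knowledge of this system, HydG cleaves tyrosine to provide the carbon monoxide and cyanide ligands and builds the iron precursor that HydE and HydF process into the diiron subcluster. Without it, I expect soluble HydA1 that lacks a working catalytic site, which would give just this result. My measurements would not themselves identify the missing cofactor, and matching background means no detectable activity, which need not be exactly zero. Neither point weakens the statement I actually want to make.

None of the alternatives holds up, so I will run the comparison as designed. If it comes out as supposed, I can conclude with high confidence that HydA1 needs HydG for detectable activity in this host under these conditions, report the rates beside the background, and use the complete strain for subsequent work.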